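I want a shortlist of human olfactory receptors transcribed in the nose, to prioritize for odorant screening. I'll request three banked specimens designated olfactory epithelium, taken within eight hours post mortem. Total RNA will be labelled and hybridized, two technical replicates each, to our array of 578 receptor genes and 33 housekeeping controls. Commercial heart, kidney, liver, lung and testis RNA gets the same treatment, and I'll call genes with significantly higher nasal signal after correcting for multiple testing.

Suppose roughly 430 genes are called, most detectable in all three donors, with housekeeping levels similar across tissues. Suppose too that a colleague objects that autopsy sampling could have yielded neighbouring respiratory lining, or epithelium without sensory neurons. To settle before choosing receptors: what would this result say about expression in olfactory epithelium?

I start from what the array measures, which is labelled nucleic acid binding to receptor probes, compared between nasal specimens and five other tissues. Similar housekeeping levels argue against a gross difference in input or labelling, but they say nothing about which cells were collected. The colleague's concern is reasonable beforehand, since adult olfactory epithelium is patchy and often replaced by respiratory lining.

So what would I see if there were no sensory neurons? Respiratory lining, like many tissues, may express a limited set of receptors, and I would expect perhaps a few dozen calls at most, as a rough estimate. It has no known means of producing enrichment of about three quarters of the family, largely repeated across three donors. That breadth is what a population of olfactory neurons produces, with each cell choosing one receptor. Some respiratory admixture is likely, but it would dilute the neuronal signal and hide rare receptors, as would post-mortem decay.

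Could something else imitate that breadth? Cross-hybridization could misassign some close relatives, but it still needs receptor transcripts to be present. Genomic DNA in the banked preparations could raise many probes together, but it would have to survive purification, label efficiently and exceed that in all five commercial samples, in each donor. That is unlikely with ordinary DNase-treated RNA and RNA-directed labelling.

I would take the result as good evidence that the specimens contained olfactory sensory neurons and that most of the receptor genes tested, roughly 430, are transcribed in human olfactory epithelium. The sampling objection does not overturn it, and an OMP measurement would be optional confirmation. I would go ahead, prioritizing intact reading frames with strong signal in all three donors, while remembering that uncalled genes may still be expressed and that transcription does not guarantee a functional receptor.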